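Just 0.2% arabinose can make a bacterial sugar-metabolism mutant susceptible again to some viruses that it resisted, by a mechanism nobody knows. That's awkward when arabinose is also the switch for a replacement gene. To see who deserves the credit, one needs the mutant with an empty vector and the sugar.

My other reading concerned yeast that can't make sphingolipids properly. They gather α-synuclein into spots while soluble control proteins stay diffuse. But they mishandle membrane-bound proteins generally, and even a membrane-anchored fluorescent protein forms spots. In both cases, the revealing control goes through the whole experience with only the interesting part missing.

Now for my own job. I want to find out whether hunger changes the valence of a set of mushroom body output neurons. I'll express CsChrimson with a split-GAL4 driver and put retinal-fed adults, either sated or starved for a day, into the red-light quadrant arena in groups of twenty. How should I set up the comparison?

I'd be imposing a whole apparatus to test one of its actions, and anything else that it does would be booked to that action. Red light is my arabinose. Starvation resembles the lipid defect, since it might change the response of any comparable fly. If hunger increased attraction to light, I'd wrongly conclude that the neurons had become more rewarding.

Whether hunger does that needs checking. What is known, on thin evidence and without explanation, is that empty split-GAL4 controls can prefer red light while empty conventional GAL4 controls don't. So a zero in either feeding state could mean avoidance.

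Unlike the microbiologist, who can change inducers, I need my light, so I must measure its contribution. I'll cross both empty hemidrivers, at matching insertion sites, to the same effector stock. Then I'll interleave all four combinations of genotype and feeding state, with matched retinal, rearing and illumination. Within each state I'll subtract the control's preference index, and then test whether those two differences differ.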